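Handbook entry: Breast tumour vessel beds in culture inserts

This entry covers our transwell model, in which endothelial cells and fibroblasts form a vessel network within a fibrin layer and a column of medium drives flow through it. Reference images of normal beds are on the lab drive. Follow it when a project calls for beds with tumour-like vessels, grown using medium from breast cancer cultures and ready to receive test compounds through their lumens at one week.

1. Harvest and clarify 20 mL of medium after five days on about one million tumour cells. Fixed conditions keep batches comparable.
2. Take VEGF and FGF supplements out of every insert after 24 hours, because the dose below was established that way. On first setup, also keep them in some conditioned and unconditioned inserts, as ordinary beds can perfuse in complete medium.
3. **From 48 hours, limit tumour medium to about one-third.** This matters most. Equal parts or more heightens tumour markers, but drives self-assembled vessels into extreme shapes that perfuse unpredictably.
4. Make up the rest with fresh medium containing the remaining supplements at 1.5-fold strength, which offsets dilution.
5. Restore the pressure head daily to sustain flow. Refeed every two days, or daily for small volumes.
6. Accept a dose only if vessels look tortuous and 70 kDa dextran traverses them on day seven. Staining cannot demonstrate an open route.
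7. For each new preparation, include weaker mixtures and matched cell-free medium. The limit is borrowed from qualitative experience with one colorectal line in chips.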